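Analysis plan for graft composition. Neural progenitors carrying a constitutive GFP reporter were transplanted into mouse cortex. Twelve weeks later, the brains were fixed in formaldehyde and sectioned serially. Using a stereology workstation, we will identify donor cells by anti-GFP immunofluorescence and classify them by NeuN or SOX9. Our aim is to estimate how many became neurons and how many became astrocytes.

Routine staining of fixed tissue can miss GFP-expressing astrocytes despite brilliant neurons, making a mixed graft appear neuronal. We will therefore pretreat alternate sections before blocking (0.1 M Tris, pH 8.0, 50 mM glycine, 80°C, 15 minutes) and leave the intervening sections unheated. Staining and imaging will match, with ungrafted tissue setting thresholds for each treatment. Because the benefit is not well established, we will compare the GFP-positive fraction of SOX9 cells between series. Heated sections will supply the final estimates if that fraction increases, controls remain blank and markers survive.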